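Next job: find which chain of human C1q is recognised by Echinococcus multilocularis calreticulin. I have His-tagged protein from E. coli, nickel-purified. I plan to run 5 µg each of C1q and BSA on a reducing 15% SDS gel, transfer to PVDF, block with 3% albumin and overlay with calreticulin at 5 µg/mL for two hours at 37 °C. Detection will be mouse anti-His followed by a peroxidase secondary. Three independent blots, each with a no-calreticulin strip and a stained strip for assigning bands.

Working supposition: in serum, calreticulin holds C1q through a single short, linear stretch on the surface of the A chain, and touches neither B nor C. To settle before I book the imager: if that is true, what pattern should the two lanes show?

Let's follow C1q through the steps. SDS and reduction separate its chains and destroy the folded heads. That would erase a site assembled from several chains, but our supposed short, linear stretch should survive and be accessible on PVDF.

Unfolding also exposes buried sequence, and calreticulin is a chaperone, so could B and C acquire binding? They could, but to confuse the assignment it would have to rival the real site. With roughly 100 nM probe, a large excess of albumin and subsequent washes, faint background is more likely. Reduced BSA gives us a partial check on general stickiness.

We might also worry about C1q catching the detection antibodies. That requires folded heads, which we have dismantled, and our no-calreticulin strip would reveal any residual binding.

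So we should expect one dominant band in the C1q lane, at roughly 27–30 kDa, matching the A chain, the uppermost of the three stained bands. B and C should be blank or faint, the BSA lane should be blank at about 66 kDa, and the no-calreticulin strip should be clear. That pattern would support the supposition, although the blot alone cannot show that the site is exposed in serum.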